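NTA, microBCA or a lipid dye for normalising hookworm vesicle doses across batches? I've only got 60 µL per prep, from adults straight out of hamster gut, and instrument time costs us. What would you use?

I'd use NTA, with all the batches measured in one booked session. It usually needs only 1 to 2 µL per prep, and particle counts are less affected than protein by the variable haemoglobin, albumin and soluble secretions that come with blood-feeding worms.

Set aside 3 µL of each prep in a low-binding tube and freeze the rest in single-use aliquots at -80°C, so that counted and dosed material both get one thaw. On the day, start with 1 µL in 1 mL of freshly filtered PBS and adjust to about 20 to 100 particles per frame on a NanoSight. Record three to five 60-second videos with fixed camera and threshold settings, allowing about 15 to 20 minutes per sample. Include a PBS blank and medium processed without worms, and keep a reference prep to link later sessions.

MicroBCA is the better choice if even one session is too expensive and your preps have been cleaned by size exclusion or a gradient. The catch is sample use. The plate assay takes 150 µL per well and reads down to about 2 µg/mL, so duplicates at 1:30 cost you 10 µL and need a stock comfortably above 60 µg/mL. Add about 0.2% SDS to samples and standards to open the vesicles. If you can spare enough to run both methods on three or four preps and the particle-to-protein ratio holds steady, you can use protein alone afterwards.

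I'd skip the lipid dye unless the preps are too dilute for microBCA and NTA is unavailable. It gives only a relative value, and host lipoproteins and dye aggregates can inflate it.

None of these distinguishes worm vesicles from hamster or bacterial ones, which matters with adults fresh from the gut. Wash the worms well, culture with antibiotics, discard the first several hours' medium and keep the collection window fixed. Test each harvest's medium for mycoplasma, which can survive pen/strep, escape routine plating and be counted as vesicles. Ciprofloxacin (10 µg/mL in washes, 5 µg/mL in culture) helps control it, but those are Ascaris doses, so first compare motility and vesicle activity with and without it. Record worm numbers and culture hours too, because an unusually high yield per worm is a free warning of contamination.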